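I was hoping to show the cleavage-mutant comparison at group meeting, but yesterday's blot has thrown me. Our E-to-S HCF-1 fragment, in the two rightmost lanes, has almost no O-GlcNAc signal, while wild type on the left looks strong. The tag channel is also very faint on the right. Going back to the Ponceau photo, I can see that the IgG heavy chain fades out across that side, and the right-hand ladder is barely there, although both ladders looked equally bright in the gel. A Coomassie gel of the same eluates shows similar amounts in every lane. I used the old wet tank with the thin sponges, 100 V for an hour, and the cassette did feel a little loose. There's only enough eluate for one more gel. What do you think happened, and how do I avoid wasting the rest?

This looks like uneven transfer, most likely from poor contact in the loose cassette. The ladder and IgG heavy chain faded along with your samples, which the mutation can't explain, and the Coomassie shows that the protein was there. The blot therefore says nothing yet about the mutant's glycosylation.

Use fresh, thicker sponges or extra filter paper so that the cassette closes with firm, even resistance, and replace it if it's warped. The less likely causes are trapped air, which usually leaves sharply edged blank spots, and incomplete wetting or low buffer. Roll out each layer, prewet the whole membrane (in methanol if it's PVDF), and submerge the sandwich fully. If you still have yesterday's transferred gel, stain it, since protein remaining on the right would confirm the problem.

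Before touching the eluate, do a practice transfer with the same amount of spare lysate in every lane and a ladder at each end. Use fresh, cold buffer, an ice pack and a stir bar. Keep 100 V for an hour, since that worked on the left. If the Ponceau is even, use exactly that setup. If it still fades, inspect the electrode wires, then borrow another tank and test that.

For the real gel, put wild type and mutant next to each other in the central lanes, alternating them if you have duplicates. Photograph the Ponceau before blocking. Detect O-GlcNAc and the tag on the same membrane, ideally in two fluorescent channels with compatible antibodies, and compare their ratio at unsaturated exposures. With chemiluminescence, probe O-GlcNAc first, then strip and probe the tag. Since wild type was strong, consider loading half of what remains of each sample, which buys you a second attempt.

If group meeting comes first, show the Coomassie and Ponceau and say that the comparison is being repeated. Should the mutant still have little O-GlcNAc once its tag signal matches wild type, you'll have a difference worth confirming with a fresh IP. It wouldn't show that cleavage promotes glycosylation, though, because an E-to-S repeat binds OGT more tightly and may trap it. To test that link, block cleavage by disrupting docking (repeat threonines 17, 19, 21 and 22 to alanine, keeping the glutamate), and confirm with a repeat deletion.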